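# Count somatic inhibitory synapses without requiring gephyrin

On pyramidal cell bodies in mouse somatosensory cortex, roughly a fifth to a third of inhibitory synapses show no detectable gephyrin, a scaffold protein commonly used to mark them. These include synapses from parvalbumin (PV) interneurons. Requiring gephyrin opposite each presynaptic bouton therefore discards real synapses. Results differ between labs, so check this in your own tissue.

These synapses probably hold little or no gephyrin, although probes may instead be missing clusters that are present. Either way, define synapses independently and score gephyrin afterwards. Contact alone is not enough. In confocal imaging with a genetically encoded gephyrin probe, about 60% of PV boutons touching these somata lack signal. The negative boutons tend to be smaller, and some may synapse on neighbouring cells.

Use array tomography, which images immunolabelled serial 70 nm sections. Require the presynaptic markers GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent GABA-A receptor α1 on at least one. Score PV and gephyrin separately. This rule misses synapses without detectable α1, and rests on practical use rather than a head-to-head comparison. A more laborious alternative is electron microscopy, requiring synaptic ultrastructure plus GABA label on at least two consecutive sections.

Before relying on gephyrin for somatic counts, check about three animals per group. Blind to gephyrin, select about 100 PV/VGAT contacts per animal with α1 facing the soma, then score gephyrin in every plane with your usual method. Use nearby dendrites to control staining, and shifted channels to estimate chance overlap. If nearly all are positive in every group, well above chance, keep gephyrin for PV counts. Otherwise, stop requiring gephyrin if high-resolution imaging confirms that the negatives are synapses. This detects undercounting, not its cause.

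If you find undercounting and must count by confocal imaging, first try a cell fill, PV, VGAT and α1. This adaptation needs validation at higher resolution.

The effect is established in layers 2/3 and 5, though on some somata nearly every PV bouton has gephyrin. Other regions, species and inputs need their own check. Gephyrin remains appropriate for confirming a synapse opposite a GABAergic bouton or tracking detectable scaffold clusters. It also suits rough dendritic counts by array tomography, where it misses about 10–15%. For somatic counts, leave gephyrin out of the synapse definition unless your check shows that it misses few.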